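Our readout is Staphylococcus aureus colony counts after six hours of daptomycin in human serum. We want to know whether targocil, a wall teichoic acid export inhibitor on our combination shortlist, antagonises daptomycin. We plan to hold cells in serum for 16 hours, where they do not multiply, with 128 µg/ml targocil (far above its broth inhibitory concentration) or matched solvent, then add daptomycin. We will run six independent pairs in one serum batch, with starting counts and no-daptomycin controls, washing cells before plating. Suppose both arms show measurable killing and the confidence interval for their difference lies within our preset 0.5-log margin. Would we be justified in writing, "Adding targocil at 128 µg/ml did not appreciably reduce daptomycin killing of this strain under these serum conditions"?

Let's start with what serum does to targocil. Albumin could bind much of it, and at 128 µg/ml some could precipitate, so the broth inhibitory concentration tells us little about the active dose. The cells aren't multiplying either, so we can't use growth inhibition to show that export was blocked. That would sink a claim that blocking teichoic acid export has no effect. But your sentence is about adding a stated amount under stated conditions, and that stays true however much is free.

Could targocil kill some cells itself, or clump them, and so hide protection? Your starting counts and no-daptomycin controls should expose a drop in colonies from either cause, and they let each arm's killing be measured against its own baseline. The solvent might affect membranes, but it's matched. Drug carried onto the plates could suppress survivors, but you're washing. And daptomycin's dependence on calcium and its own protein binding start out the same in both arms, since there's one serum batch. If targocil shifted either, that would be part of the effect you're testing.

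Now, the 16-hour hold isn't neutral. Cells arrested in serum can remodel their walls and become tolerant of daptomycin, and if nothing died there would be nothing to antagonise. You've stipulated measurable killing in both arms, though, so neither complete tolerance nor counts below detection would explain the agreement. Its size still matters to a reader, since half a log means more against a one-log kill than against a four-log kill.

What about having only six pairs? Noise would widen the interval and make it harder to fit inside your preset margin, so an interval that does fit is positive evidence of a small difference. One strain and one batch limit how far it generalises, but your wording already says so.

So yes, with that result I'd write the sentence as it stands, giving the log kill in each arm and the interval alongside it. Run the experiment as planned.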